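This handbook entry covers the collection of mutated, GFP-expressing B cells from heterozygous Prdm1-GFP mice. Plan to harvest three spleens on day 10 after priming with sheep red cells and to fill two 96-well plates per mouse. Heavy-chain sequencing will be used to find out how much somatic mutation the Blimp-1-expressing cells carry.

Immunization generates mutated GFP-expressing cells both inside and outside the GL7-positive gate. These steps are a workable way to collect both.

1. Select B220-positive, IgD-low, CD95-positive cells with GL7 unrestricted, because requiring it loses mutated cells.
2. Display GL7 against GFP, since either alone mixes wanted and unwanted cells.
3. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, because few are mutated yet.
4. Sort GL7-positive GFP expressers and also bright cells showing little or no GL7, since these have germinal center mutation loads.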